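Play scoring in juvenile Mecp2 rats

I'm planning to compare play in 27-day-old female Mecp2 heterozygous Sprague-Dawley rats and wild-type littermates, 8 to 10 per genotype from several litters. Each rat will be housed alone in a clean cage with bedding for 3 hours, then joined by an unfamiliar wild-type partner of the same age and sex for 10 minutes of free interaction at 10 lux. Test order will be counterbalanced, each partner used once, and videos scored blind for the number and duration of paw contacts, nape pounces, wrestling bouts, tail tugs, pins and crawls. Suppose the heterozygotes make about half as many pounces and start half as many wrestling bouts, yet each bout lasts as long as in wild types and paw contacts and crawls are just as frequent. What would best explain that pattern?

The unchanged paw contacts and crawls are the informative detail. Mecp2 mutations can impair movement, and a sluggish rat, or one that smelled its partner poorly, might pounce less without any particular change in playfulness. However, inactivity severe enough to halve pouncing should also reduce crawling and other contacts, and would probably shorten wrestling, the most demanding activity scored. Difficulty detecting the partner should likewise reduce contact generally, and rough-and-tumble play relies heavily on touch and persists well without smell. These heterozygotes find their partners, contact them as often as wild types do and sustain normal bouts, so neither explanation fits well.

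The best explanation is a selective reduction in the initiation of play. Nape pounces are the main way juvenile rats solicit it, so half as many pounces would naturally lead to about half as many wrestling bouts. Normal bout length indicates that they can carry on once engaged. Partial loss of MeCP2 thus appears to lower the tendency to start vigorous play while sparing general social contact and the ability to maintain it.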